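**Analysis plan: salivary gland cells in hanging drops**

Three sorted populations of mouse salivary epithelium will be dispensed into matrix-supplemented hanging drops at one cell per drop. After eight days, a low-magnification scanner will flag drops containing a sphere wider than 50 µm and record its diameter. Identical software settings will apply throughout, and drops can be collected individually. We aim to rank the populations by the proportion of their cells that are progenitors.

The ranking will rest on whether each drop yields colonies after replating. Scanner calls depend on size, so a population whose progenitors make small clones would rank too low, even with one threshold applied to all.

Flagged and unflagged drops will each be dissociated into a separate adherent colony assay. Only large spheres will be diluted. The primary endpoint is the proportion of drops giving at least one epithelial colony.

If capacity prevents complete replating, we will sample both classes at random within each population and estimate frequency as v × a + (1 − v) × b. Here v is the flagged fraction, a is the proportion of sampled flagged drops yielding colonies, and b is that proportion for unflagged drops. The scanner's miss rate is unknown for this tissue, so its calls will suffice only if a approaches one and b approaches zero in all three populations.

Output, calculated as colonies over fraction plated, will be summarized separately. Because an undivided founder could give one colony, we will check whether requiring several alters the ranking.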